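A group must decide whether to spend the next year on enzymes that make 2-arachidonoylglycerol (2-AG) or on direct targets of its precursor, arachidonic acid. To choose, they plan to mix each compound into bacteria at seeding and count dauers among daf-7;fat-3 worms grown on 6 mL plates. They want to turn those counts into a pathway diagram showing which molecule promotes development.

A dauer count reflects both how much compound gets inside and what it does there. Write internal dose as applied dose × delivery efficiency. Equal applied doses therefore compare activity only if delivery is similar. Rescue by 2-AG alone could mean either that arachidonate is inactive or that too little arrived.

The second possibility is real, because free arachidonic acid added at seeding can fail where methyl arachidonate rescues. Permeability is the suspected, unproven cause. It follows that the precursor should be supplied as the methyl ester.

For 50 µM over the agar, each plate needs 50 µM × 6 mL ÷ 100 mM = 3 µL of 100 mM ethanol stock, mixed into the bacteria immediately before seeding. Run 50 µM 2-AG and matched solvent alongside, and verify delivery by LC-MS/MS of washed worms.

Since the ester also replenishes 2-AG and anandamide, its success cannot identify the active molecule. Add noladin ether, a non-hydrolysable 2-AG analogue. Rescue by that compound would support signalling without arachidonate release, giving firmer grounds for the year's work.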